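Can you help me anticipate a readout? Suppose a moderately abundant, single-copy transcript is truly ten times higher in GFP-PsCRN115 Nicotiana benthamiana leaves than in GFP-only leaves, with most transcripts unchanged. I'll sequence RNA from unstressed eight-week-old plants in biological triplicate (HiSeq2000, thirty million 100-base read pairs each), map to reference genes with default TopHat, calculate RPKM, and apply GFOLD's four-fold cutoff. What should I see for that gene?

What I am really counting is fragments assigned to this gene as a share of all mapped fragments. Gene length cancels between the two genotypes, so tenfold more transcript should give tenfold higher RPKM unless the total pool shifts. To pull ten below four, that pool would have to grow about 2.5-fold, which is implausible in unstressed leaves with most transcripts unchanged.

Next I wonder whether something else could contribute reads. N. benthamiana is an allotetraploid, so an unchanged homoeologue could dilute a real difference. But I would need a background about twice the gene's own control signal to reduce the ratio to four, and you have specified a single-copy transcript. Reads lost to TopHat's default mismatch limits should be lost in the same proportion from both groups, since they share a genetic background.

Then I consider GFOLD's conservatism, which shrinks fold changes heavily when counts are low. As a rough illustration, a 1.5 kb transcript at 10 RPKM with twenty million mapped pairs gives 300 fragments per control library, against 3,000 with PsCRN115. At those counts, the shrinkage should be a few tenths of a log2 unit with ordinary replicate variation, whereas the margin above the cutoff is 1.3. An unchanged gene would score at or near zero.

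So I expect roughly tenfold higher RPKM, a log2 ratio near 3.3, and a GFOLD value somewhat lower, roughly 3. That comfortably exceeds the four-fold threshold of 2, and the gene should be called upregulated.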